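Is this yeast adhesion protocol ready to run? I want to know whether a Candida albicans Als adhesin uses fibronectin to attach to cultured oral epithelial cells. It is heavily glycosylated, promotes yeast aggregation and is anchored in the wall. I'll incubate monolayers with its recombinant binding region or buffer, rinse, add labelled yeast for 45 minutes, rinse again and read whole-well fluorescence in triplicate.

Best answer: One thing stands out: you're shielding the host surface with material from a protein that draws cells into groups. Wherever a shield can associate with its counterpart on the incoming cell, it may become a landing place. Here, fragment bound to fibronectin might collect yeast through their Als proteins. The wells would stay bright, and you would wrongly cross fibronectin off your list.

In staphylococcal adherence to skin cells, an adhesin's own domain can cause clumping without lowering counts, perhaps by forming such bridges. That is grounds for checking your fragment, which may yet block normally.

Before running, add a different fibronectin-binding adhesin domain as the main blocker, choosing one that competes for the same site and doesn't bind yeast. Include a related nonbinding domain, and match both to your fragment's molarity. Photograph the wells so that you can score the fraction of yeast in aggregates against the buffer control, since Candida clumps anyway. Steady fluorescence with extra aggregates would point towards bridging and wouldn't exclude fibronectin. To settle it, immobilise the fragment and test whether it captures yeast that display the adhesin but not yeast that lack it.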